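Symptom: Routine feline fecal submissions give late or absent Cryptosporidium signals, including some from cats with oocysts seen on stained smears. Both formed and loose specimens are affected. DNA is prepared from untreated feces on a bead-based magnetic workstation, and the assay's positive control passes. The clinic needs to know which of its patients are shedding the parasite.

Suspect inhibitors, which direct extraction can leave in nearly every eluate. In a fume hood, vigorously mix 100 mg of feces with 1 mL of 2:1 chloroform:methanol to dissolve lipids. Centrifuge, remove both liquid phases, dry all solids at 40°C, and run the kit on them. DNA largely stays put, and amplification can come three to four cycles earlier. Validation is thin, so check that known positives amplify no later than unwashed aliquots. Dilute or repurify any extract that still delays spiked control DNA over three cycles relative to water on the same run.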